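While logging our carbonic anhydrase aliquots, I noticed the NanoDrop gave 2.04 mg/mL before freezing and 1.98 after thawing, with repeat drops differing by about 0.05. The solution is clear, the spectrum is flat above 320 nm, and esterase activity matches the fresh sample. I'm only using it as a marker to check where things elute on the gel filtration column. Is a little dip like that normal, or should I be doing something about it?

That's normal, and you don't need to do anything. The 0.06 mg/mL difference is about 3%, essentially the same as the scatter between your drops. A clear solution, flat baseline and unchanged activity all say the protein came through the freeze well.

Log it as about 2.0 mg/mL and go ahead, since a change that small won't affect where it elutes. Give it the usual 5 to 10 minute spin at top speed before loading to protect the column, and expect a peak corresponding to about 29 kDa.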